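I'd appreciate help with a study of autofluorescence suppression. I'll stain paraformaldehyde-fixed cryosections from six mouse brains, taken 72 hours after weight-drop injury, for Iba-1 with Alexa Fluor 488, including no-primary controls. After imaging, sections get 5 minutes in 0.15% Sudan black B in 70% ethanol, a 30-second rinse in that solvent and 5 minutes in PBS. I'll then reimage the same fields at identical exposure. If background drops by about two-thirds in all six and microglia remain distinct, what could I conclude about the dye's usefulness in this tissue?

Sudan black works by partitioning into lipid-rich material, classically lipofuscin in aged nervous tissue, and absorbing light there. Your cryosections retain their lipids, and injury adds myelin debris and phagocytic inclusions, so the dye has suitable targets. Fluorescence around haemorrhages may respond less completely. Dye in lipid-laden microglia could also dim Alexa 488, but if the cells remain distinct, that loss hasn't defeated the purpose.

Could the ethanol deserve the credit? It would have to remove much of the background in five and a half minutes. Fixation-induced fluorophores and lipofuscin-like pigments are largely cross-linked or insoluble, and reversible solvent effects should disappear in PBS, so that is unlikely. An ethanol-only section would measure its share, but your comparison already tests the treatment as you would use it.

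You could reasonably conclude that this Sudan black protocol is useful in mouse brain 72 hours after injury, cutting green-channel background by about two-thirds while preserving Iba-1 detection. The same drop in your no-primary sections would support that. It wouldn't establish that Iba-1 intensity is unchanged, so treat all sections alike for later intensity comparisons.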